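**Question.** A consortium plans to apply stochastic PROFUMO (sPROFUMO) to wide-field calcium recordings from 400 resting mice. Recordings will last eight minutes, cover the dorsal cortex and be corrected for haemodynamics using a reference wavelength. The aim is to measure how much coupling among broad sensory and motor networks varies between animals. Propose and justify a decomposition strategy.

**Model answer.** Contamination by blood absorption is the obvious concern, but the reference correction already addresses it.

A less visible issue is that the analyst decides how many processes the model may represent. Any process left without a term of its own leaks into other estimates. Pollutant uptake by plastic illustrates this: a quick burst precedes a slow phase, and a single exponential forced through zero accommodates the burst by exaggerating its rate constant, while still looking convincing.

Here, one time course for a whole sensory network corresponds to the single exponential, and independent activity in its subregions corresponds to the burst. That activity could leak into edges differently in each mouse, so the consortium would overstate biological variation.

The direction of the effect comes from human fMRI. In large cohorts, sPROFUMO yields sparser and far more consistent connectivity with 100–150 modes than with about 25, even from short scans. The likely explanation is that larger fits preserve broad networks while giving their subcomponents overlapping modes. Whether this extends to calcium signals from 400 mice is unknown.

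I would therefore fit 25, 100 and 150 modes and first count those that are non-empty and non-artefactual, for the group and each animal. Classic PROFUMO can eliminate all but about 40, and sPROFUMO may lose modes too. I would then compare regularised partial correlations between animals. If the human pattern transfers, agreement should rise as subcomponents acquire their own modes.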